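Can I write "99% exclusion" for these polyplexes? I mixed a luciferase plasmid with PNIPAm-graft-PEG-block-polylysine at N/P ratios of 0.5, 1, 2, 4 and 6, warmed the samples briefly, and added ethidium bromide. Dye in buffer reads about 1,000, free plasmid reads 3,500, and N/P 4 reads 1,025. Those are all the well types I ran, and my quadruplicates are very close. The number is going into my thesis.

Not yet, because that copolymer family can quench ethidium by roughly 25% with no DNA present. Your real background may be well below 1,000, however good the replicates are.

Repeat the plate, adding polymer-plus-dye wells at each of your five polymer concentrations. Match the buffer, timing and warming too. With these as P, polyplexes as S, dye alone as B and free plasmid as D, calculate quenching as 1 − P/B and residual fluorescence as 100 × (S − P)/(D − B).

Without quenching, your residual is 1%. If P turns out to be 750, it is 11%. For now, you have a provisional exclusion range of about 89–99%. Please don't just apply the 25%, since it is an early estimate that may not hold in your buffer.

Your complexes may well be good. Check that the corrected values flatten out, and run a gel shift. In the thesis, call the residual relative dye accessibility, note that the subtraction is approximate, and leave claims about compactness to light scattering.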